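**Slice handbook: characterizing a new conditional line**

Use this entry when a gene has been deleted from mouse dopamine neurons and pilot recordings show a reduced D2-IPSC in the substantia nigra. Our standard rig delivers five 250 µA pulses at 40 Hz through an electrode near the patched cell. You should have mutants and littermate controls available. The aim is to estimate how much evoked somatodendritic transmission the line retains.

1. Record one cell per slice with AMPA, NMDA, GABA-A and GABA-B receptors blocked to remove competing currents. Allow five minutes after break-in, then stimulate every minute and average three steady peaks.
2. **Apply 1 µM UK14,304 for about eight minutes in both genotypes, and average three settled peaks.** The electrode also activates norepinephrine axons, which this α2 agonist inhibits. Their D2 current is minor in littermates but can approach half the mutant response, so omitting this step exaggerates survival.
3. Change to 1 µM idazoxan for about eight minutes. Recovery under this antagonist separates drug action from a deteriorating recording.
4. Express the mutant mean from step 2 as a percentage of the control mean from step 2, and list the predrug percentage too. Average and bootstrap by mouse, because cells from one animal are not independent.
5. Compare the current lost in each genotype. A spared input predicts similar absolute drops, although their size may depend on electrode placement.
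6. Test 1 and 10 µM dopamine separately, dividing currents by capacitance, because reduced responsiveness could mimic reduced release.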